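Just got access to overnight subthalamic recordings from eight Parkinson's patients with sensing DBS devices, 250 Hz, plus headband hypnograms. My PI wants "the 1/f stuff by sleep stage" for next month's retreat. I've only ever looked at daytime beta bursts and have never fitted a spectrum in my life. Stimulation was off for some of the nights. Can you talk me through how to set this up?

Start with the stimulation-off nights, since stimulation artifacts distort the slope, and use Python's specparam (FOOOF). Your measure is the aperiodic exponent, or how steeply power falls with frequency.

Align the device and headband clocks, cut the scored 30-second epochs, and discard stage transitions, movement, dropouts and ECG contamination. Compute Welch spectra with 2-second windows and 50% overlap, then average by hemisphere and stage, aiming for at least five minutes each.

Supply linear power and try 4–45 Hz, fixed mode, peak widths of 2–12 Hz, up to four peaks and minimum height 0.15. Plot every fit, because broad beta can bias the slope. Lower the upper limit if device noise flattens the tail.

For the retreat, average hemispheres and show one line per patient across wake, NREM and REM, alongside example spectra. Get one night working first.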